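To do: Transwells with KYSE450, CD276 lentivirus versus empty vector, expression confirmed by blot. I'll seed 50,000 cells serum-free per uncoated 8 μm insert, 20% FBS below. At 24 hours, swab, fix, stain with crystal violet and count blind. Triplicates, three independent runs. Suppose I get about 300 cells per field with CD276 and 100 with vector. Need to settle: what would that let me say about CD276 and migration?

Twenty-four hours is long enough for some division, especially once cells reach 20% FBS, so a growth advantage could add to the count. Could it give threefold? That needs about 1.6 extra doublings over vector within a day. These cells double roughly once every day or two, start serum-free, and spend part of the assay attaching and crossing. Even a 30% faster growth rate would add only roughly 10–25%. Proliferation cannot plausibly explain 300 versus 100.

If it holds across the three runs, I can say that CD276 overexpression increases KYSE450 Transwell migration towards serum, with about three times as many cells crossing. The inserts are uncoated, so I'll report it as migration.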